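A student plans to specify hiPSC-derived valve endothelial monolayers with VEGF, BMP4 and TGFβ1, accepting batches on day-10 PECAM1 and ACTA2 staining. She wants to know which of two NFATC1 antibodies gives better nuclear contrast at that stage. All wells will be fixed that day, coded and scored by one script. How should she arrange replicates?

Model answer: Observer bias is dealt with by coding and automated scoring. The design resembles those in which an early marker overpromises a later outcome. Indeed, cells made this way can subsequently turn mesenchymal, probably through BMP4 and TGFβ1, at times that vary by laboratory, so anyone culturing them onward should check uninduced wells.

That error, however, requires a later outcome. These cells are fixed on day 10, and the conclusion concerns only that day.

She should keep her recipe and acceptance stain. She can run three or four independent differentiations, splitting each between the antibodies with duplicate wells. She should then average the duplicates and compare contrast within batches, counting each differentiation as one replicate.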